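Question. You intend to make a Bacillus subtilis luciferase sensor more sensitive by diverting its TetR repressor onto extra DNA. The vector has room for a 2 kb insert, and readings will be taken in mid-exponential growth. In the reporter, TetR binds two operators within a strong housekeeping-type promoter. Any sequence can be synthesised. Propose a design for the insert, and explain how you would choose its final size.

Model answer. The tempting design copies the regulator's whole target region, on the assumption that a site binds best in its working surroundings. Yet those surroundings also attract other proteins, whose activity may reduce the time that the regulator spends bound. Each copied promoter here could engage RNA polymerase, even without luciferase behind it. The insert might then spend its limited space on sequence that weakens the decoy, suggesting falsely that 2 kb is too little.

The relevant knowledge comes from E. coli, where a given number of operators ties up more TetR when bare than when embedded in promoters. The role of polymerase is conjectural, and spacing may contribute. In Bacillus, this ranking is therefore a starting expectation that needs checking.

I would join operators with varied 10–30 bp spacers, exclude the −35 and −10 elements, and finish with a terminator. I would make arrays of 10, 20 and 40 operators, together with promoter arrays of matching counts as far as space permits. Sites per cell would be calculated as repeats × operators per repeat × plasmid copy number, with the empty vector as the control.

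After titrating well below the sensor's present midpoint, I would compare the curves. Greater potency in the bare arrays should appear as a lower midpoint, more uninduced light and reduced fold induction. The final insert would be the smallest that meets the sensitivity target with acceptable background.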